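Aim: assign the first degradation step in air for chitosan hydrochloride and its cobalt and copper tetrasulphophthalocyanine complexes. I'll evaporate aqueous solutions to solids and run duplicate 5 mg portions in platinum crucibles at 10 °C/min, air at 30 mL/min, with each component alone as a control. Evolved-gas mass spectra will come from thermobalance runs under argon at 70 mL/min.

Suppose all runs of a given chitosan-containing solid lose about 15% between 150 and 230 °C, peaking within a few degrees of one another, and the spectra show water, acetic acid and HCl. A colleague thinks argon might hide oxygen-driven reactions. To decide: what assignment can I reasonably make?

Assign the first step in air to essentially non-oxidative decomposition of the chitosan salt: HCl release from the ammonium chloride groups, dehydration, and acetic acid loss from residual N-acetyl groups.

Argon would mislead only if oxygen contributed appreciably between 150 and 230 °C. That should shift the peak or change the mass lost, yet each solid loses about 15% and peaks within a few degrees in both gases, despite the different flows. This includes the cobalt and copper complexes, where catalysed oxidation would be most plausible. Oxygen will matter at higher temperatures, as the residue burns, but the argon spectra can reasonably be used for this first step.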